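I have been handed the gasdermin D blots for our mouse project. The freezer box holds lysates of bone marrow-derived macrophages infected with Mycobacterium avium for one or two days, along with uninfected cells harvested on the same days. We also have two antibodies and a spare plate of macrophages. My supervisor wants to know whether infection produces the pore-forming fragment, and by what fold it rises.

What would convince me that a band is that fragment? Size would not. Human THP-1 cells infected with mycobacteria can give two bands at 30–32 kDa, and only the upper lines up with the canonical product. Both of my antibodies could detect both bands. The evidence is thin and may not extend to mouse cells, so I have to look for myself.

First, I will turn the spare plate into a reference. I will start from the THP-1 conditions, four hours of 100 ng/mL LPS followed by 30 minutes of 20 µM nigericin, and confirm that they give cleavage here.

Second, I will put the reference, infected and uninfected lysates on one 12% Bis-Tris gel at 20 µg each. I need a long run and a brief exposure to see a gap of 1–2 kDa.

Third, I will pick the band that travels with the reference, whichever position it occupies. Everything else depends on this choice. If I cannot tell, I will mix sample and reference in one lane and see whether the bands coincide.

Fourth, I will box that band alone. Fold change is (band/actin, infected) divided by (band/actin, same-day uninfected). If the uninfected signal is just background, I will give band/actin instead. Any neighbor gets its own measurement and the label "unassigned," since I cannot say it is inactive. Including an equally strong neighbor would double my infected value. Finding no fragment at all is also possible.

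Two further claims would take more work. Before connecting a band to virulence, I would add a nonpathogen such as M. smegmatis. Before writing "pyroptosis," I would measure LDH release after gasdermin D knockout or inhibition, confirm similar bacterial uptake, and check that any inhibitor still prevents LPS plus nigericin killing after an equally long incubation. Until then, I am reporting cleavage.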